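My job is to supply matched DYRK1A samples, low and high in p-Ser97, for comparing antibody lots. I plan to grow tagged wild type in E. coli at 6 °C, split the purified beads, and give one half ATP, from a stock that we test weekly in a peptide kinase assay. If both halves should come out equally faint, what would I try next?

Degraded ATP is the obvious suspect, but the weekly test covers that.

What interests me more is that my high sample depends on restarting a process I have deliberately stalled. A stall that acts on the whole process can catch its preparatory steps too, and then supplying the last ingredient achieves nothing.

For DYRK1A, the preparatory step is probably phosphorylation of an activation-loop tyrosine, which chilling may hold back along with Ser97. Whatever the explanation, cold-grown wild type doesn't acquire p-Ser97 from added ATP. I would have two low samples, and anyone trusting my labels might reject a good antibody.

The next construct should therefore carry an acidic stand-in for that phosphate, Y319E or Y319D. It has to be position 319, because the corresponding Tyr321 mutants aggregate. I'll keep the cold expression, using 1 mM IPTG for 24 hours at 6 °C, and purify cold without phosphatase. Both halves will then spend two hours at 37 °C in magnesium-containing buffer, one with 100 µM ATP. Before handing them over, I'll confirm equal total kinase and a clear p-Ser97 difference with our current antibody lot.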